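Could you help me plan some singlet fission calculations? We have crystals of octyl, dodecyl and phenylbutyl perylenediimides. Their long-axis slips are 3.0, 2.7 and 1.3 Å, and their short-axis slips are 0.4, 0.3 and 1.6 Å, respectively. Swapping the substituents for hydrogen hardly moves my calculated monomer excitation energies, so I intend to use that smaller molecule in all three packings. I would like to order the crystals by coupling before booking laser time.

Spend your effort on the octyl and dodecyl crystals. Their slips can place chain hydrogens over the adjacent π core, raising or lowering the coupling by up to roughly a factor of two. Monomer energies cannot reveal this.

Begin by examining all three dimers with their chains attached. Where a chain touches the partner's core, retain it through those atoms, keeping at least ethyl in the crystal orientation. Methyl is too short. If the phenylbutyl groups stay clear, hydrogen will give a reasonable estimate there. Leave every packing unchanged.

Next, mix both charge-transfer configurations into the singlet excitations and, independently, into the triplet pair. For each exciton combination, use V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are the Hamiltonian and overlap elements of those initial and final states.

Finally, because ethyl has seldom been checked against real chains, compare capped and complete molecules at one affordable level wherever contacts occur. Lengthen any cap that fails, and order only crystals separated by clearly more than the residual error.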